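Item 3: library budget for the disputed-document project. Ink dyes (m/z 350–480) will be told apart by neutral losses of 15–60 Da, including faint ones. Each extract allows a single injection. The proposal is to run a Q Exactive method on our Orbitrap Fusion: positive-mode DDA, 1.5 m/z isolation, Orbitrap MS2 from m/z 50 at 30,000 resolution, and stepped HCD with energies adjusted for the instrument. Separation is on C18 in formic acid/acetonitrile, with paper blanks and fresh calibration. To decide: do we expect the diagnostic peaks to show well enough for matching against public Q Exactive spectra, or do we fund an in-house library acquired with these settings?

Losses of 15–60 Da from precursors at m/z 350–480 put the diagnostic fragments between about 290 and 465. What I need is sensitivity near the top of each spectrum, on the only injection each extract allows.

Both instruments use beam-type HCD and Orbitrap detection, so I expect the same fragmentation chemistry. Their nominal collision energies aren't equivalent, but the energies are already adjusted and stepped. A resolution of 30,000 is enough to separate losses such as CO and C2H4, 36 mDa apart, at these masses. Fresh calibration covers mass drift, and the blanks cover background from the paper.

I am less comfortable carrying over the m/z 50 starting point. The first mass influences the RF settings that trap and transfer fragments, so efficiency isn't uniform across the scan. Settings that retain very light ions confine heavy ones more weakly, and these fragments sit at roughly six to nine times the first mass. The Fusion also handles ions differently, through its ion-routing multipole, so a range that works on a Q Exactive needn't give the same high-mass response. Some labs find a high-mass penalty and others don't. I can't tell how large it would be here, but the risk is that strong peaks survive and give a plausible match while the faint losses that distinguish related dyes disappear.

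An in-house library acquired with these settings would share that bias. It might improve match scores, but it couldn't restore peaks missing from an evidence spectrum. Raising the first mass addresses the cause, and sacrifices only light fragments that aren't being used to tell the dyes apart.

I would start MS2 at about m/z 150 and match against public spectra over the shared range. Before using any evidence, I would inject a known dye mixture or expendable ink once, at casework concentration, and look for the faint losses in its public spectra. If they appear, casework proceeds. If they don't, I would adjust injection time and collision energy on that material until they do. Raise the first mass, and leave the library unfunded.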